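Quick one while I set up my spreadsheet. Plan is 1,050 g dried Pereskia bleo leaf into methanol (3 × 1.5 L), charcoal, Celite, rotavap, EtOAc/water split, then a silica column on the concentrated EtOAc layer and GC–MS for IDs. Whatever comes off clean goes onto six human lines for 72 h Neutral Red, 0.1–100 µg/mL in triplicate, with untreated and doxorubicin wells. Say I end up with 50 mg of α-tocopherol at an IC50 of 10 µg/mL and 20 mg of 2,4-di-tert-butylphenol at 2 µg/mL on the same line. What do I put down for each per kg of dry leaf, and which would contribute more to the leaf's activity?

2,4-Di-tert-butylphenol catches my eye because it also comes from plastic additives, and evaporation concentrates solvent impurities. But 20 mg from roughly 10 L of total solvent would need about 2 mg/L, comparable to the entire nonvolatile residue of a decent reagent grade. Ordinary traces could give a GC–MS peak, but are very unlikely to supply that much isolated compound.

Put down isolated yields of 48 mg/kg for α-tocopherol and 19 mg/kg for the butylphenol. Dividing each by its IC50, a kilogram of leaf yields enough to bring about 4.8 L and 9.5 L of medium, respectively, to half inhibition. The butylphenol therefore contributes roughly twice as much on that line.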